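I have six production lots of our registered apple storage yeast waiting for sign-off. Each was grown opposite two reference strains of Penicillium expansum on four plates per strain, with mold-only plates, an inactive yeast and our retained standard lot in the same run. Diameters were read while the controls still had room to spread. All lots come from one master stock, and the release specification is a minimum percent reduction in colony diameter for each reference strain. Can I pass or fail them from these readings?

Yes, those readings are enough. Diameters fall short when you are choosing among different antagonists and need to learn which ones kill, since a small colony may be alive and a large one dead. In that case you would replate the exposed mold and select on regrowth too. Your lots are all one organism that has already been chosen, and the property in the specification is growth reduction itself. Nothing in your decision rests on whether the mold died.

First, confirm that the mold-only plates, inactive yeast and standard lot fall within their usual ranges. Next, work out 100 × (C − T)/C for each plate, with C the mean diameter of the matching strain alone and T its diameter opposite the lot. Check that the replicates agree and average them, keeping the two strains apart. Pass the lots that meet the limit for both, and handle any others under your normal out-of-specification procedure. Enter the result on the certificate as percent growth inhibition.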